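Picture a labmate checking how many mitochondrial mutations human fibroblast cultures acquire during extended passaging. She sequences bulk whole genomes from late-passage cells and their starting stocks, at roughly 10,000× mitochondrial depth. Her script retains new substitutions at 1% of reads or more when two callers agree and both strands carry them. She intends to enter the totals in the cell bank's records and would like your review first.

The usual approach is to trust every filtered call when coverage is this deep, but about 100 supporting reads do not guarantee a real mutation. In bulk human tumor genomes, a 1% cutoff can let through excess T>G substitutions even with two callers, a matched normal and support on both strands. These are suspected, though unproven, artifacts, which gives her reason to check the fibroblast calls before recording them.

She should pool the calls across cultures and divide them by mutant read fraction into 1–5% and above 5%. For each group, she should plot substitution types on the heavy and light strands, keeping the control region separate. Matching spectra would justify the lower cutoff, with key calls confirmed in an independent library.

If the lower group shows added T>G or loses strand bias, or the cultures yield too few calls to judge, she should use 5%. That also omits any real low-level mutations, so she should head the column in the records "acquired substitutions above 5% heteroplasmy."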